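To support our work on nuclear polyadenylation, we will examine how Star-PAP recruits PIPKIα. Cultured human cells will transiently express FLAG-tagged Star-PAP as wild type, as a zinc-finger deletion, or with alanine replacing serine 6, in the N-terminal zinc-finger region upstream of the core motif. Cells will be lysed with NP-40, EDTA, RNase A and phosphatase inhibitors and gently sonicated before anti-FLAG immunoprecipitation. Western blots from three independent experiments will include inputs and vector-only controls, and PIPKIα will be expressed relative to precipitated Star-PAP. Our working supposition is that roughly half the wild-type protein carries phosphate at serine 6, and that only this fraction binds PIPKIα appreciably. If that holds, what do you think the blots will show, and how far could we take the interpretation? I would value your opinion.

Anti-FLAG precipitation recovers Star-PAP whether or not it is phosphorylated, while the inhibitors preserve its phosphate. Alanine prevents phosphorylation at position 6. It could conceivably disturb the zinc finger, but serine 6 lies outside the zinc-binding core, and so small a change there is unlikely to unfold it.

On your supposition, wild type should bring down clear PIPKIα, while S6A should fall to near vector-only background, rather than to half, because the entire binding fraction is lost. The deletion should also lose binding if it removes serine 6 or the docking surface.

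That would show that the association requires serine 6 and support phosphorylation-dependent recruitment, without establishing direct contact or the proportion phosphorylated.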